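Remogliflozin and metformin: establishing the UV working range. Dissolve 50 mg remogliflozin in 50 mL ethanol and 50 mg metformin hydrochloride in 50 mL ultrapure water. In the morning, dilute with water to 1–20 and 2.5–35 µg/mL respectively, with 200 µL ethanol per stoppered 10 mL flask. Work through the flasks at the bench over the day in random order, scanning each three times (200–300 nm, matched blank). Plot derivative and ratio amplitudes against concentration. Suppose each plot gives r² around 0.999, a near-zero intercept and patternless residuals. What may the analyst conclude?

Since the dilutions stand in water for much of the day, the first thing I'd consider is whether they change while waiting. Remogliflozin is normally supplied as the etabonate, a carbonate ester that can hydrolyse, and it is not very water-soluble. Hydrolysis should be slow over hours in near-neutral water at room temperature, however, and the ester sits on the sugar, away from the chromophores, so losing it would barely alter the spectrum. Precipitation or adsorption would lower the signal, but your random order separates standing time from concentration. Progressive losses of more than a few percent would show as scatter, and a solubility ceiling would flatten the top of the plot. You see neither.

The other candidate is the top of the metformin range. At 35 µg/mL in a 1 cm cell, its absorbance near 233 nm would be roughly 2.8, where stray light can compress the response on some instruments. If that mattered at your measuring wavelengths, the highest standards would bend away from the line. An r² of 0.999 alone could hide slight curvature, but the patternless residuals and near-zero intercepts argue against it.

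The solvent is consistent too. The highest remogliflozin standard takes exactly 200 µL of ethanolic stock, so every flask can be held at 2% ethanol and matched by the blank.

You can conclude that the derivative and ratio amplitudes are linear and effectively proportional to concentration over 1–20 µg/mL remogliflozin and 2.5–35 µg/mL metformin hydrochloride, in this solvent and on this instrument, with no sign that same-day standing affects the readings. Adopt those as the calibration ranges and move on to recovery and precision in mixtures and tablet extracts.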